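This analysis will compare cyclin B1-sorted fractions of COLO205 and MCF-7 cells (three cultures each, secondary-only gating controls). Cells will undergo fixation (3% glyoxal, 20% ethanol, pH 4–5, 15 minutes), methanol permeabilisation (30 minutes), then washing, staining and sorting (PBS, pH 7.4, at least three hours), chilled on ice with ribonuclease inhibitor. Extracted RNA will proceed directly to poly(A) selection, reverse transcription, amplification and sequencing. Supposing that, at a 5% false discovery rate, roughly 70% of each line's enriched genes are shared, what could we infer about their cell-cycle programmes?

Cyclin B1 accumulates through late S and G2 and is destroyed during mitosis, so the positive fractions should be dominated by G2 and early mitotic cells. Enrichment will be calculated against the negative fraction within each line, paired by culture, so baseline differences between COLO205 and MCF-7 largely drop out. We expect transcripts such as CCNB1, PLK1, CDC20 and AURKA among the shared genes.

Glyoxal can form adducts with guanine, which raises the question of whether RNA taken directly into reverse transcription could give a misleading overlap. To do so, adducts would have to persist and affect particular transcripts differently in positive and negative cells. Fixation here is brief and cold, and the adducts are reversible and less stable at pH 7.4 than in the acidic fixative, although reversal on ice may be incomplete. More decisively, both fractions are fixed and stained together before sorting. Any remaining modification might cost some yield in both, but it would not create matching lists of G2/M genes. No separate reversal step is needed for this comparison.

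The unshared 30% will not automatically be read as line-specific. With three cultures per line, a gene with the same modest enrichment in both can easily pass the 5% threshold in one and miss it in the other. We will therefore compare fold changes across lines and reserve claims of a difference for genes with a significant interaction between line and fraction. A 70% overlap is far above chance, provided the lists contain a modest share of the expressed genes.

We would infer that COLO205 and MCF-7 share a substantial core programme of gene expression associated with the cyclin B1-high, G2/M part of the cycle, despite their different tissues of origin.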